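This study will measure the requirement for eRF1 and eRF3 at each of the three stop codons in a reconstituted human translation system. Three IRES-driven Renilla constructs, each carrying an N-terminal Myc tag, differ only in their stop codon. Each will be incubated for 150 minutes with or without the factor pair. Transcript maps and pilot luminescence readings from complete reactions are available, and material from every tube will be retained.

Ranking the codons by lost luminescence could wrongly label all three as nearly factor-independent. Prolonged incubation appears to let ribosomes decode the stop and make lengthened luciferase that may retain activity.

Our primary outcome will therefore be the fraction of each lane's Myc signal that runs above normal size after RNase A treatment. Gels will resolve extensions to the next in-frame stop and the transcript end, predicted at 0.11 kDa per codon. An increase upon omission will count as dependence, subject to confirmation with another protein. Shifts abolished by RNase on neutral-pH gels will be classified as peptidyl-tRNA.

Luminescence will be secondary, displayed linearly beside a control lacking eEF2. Any small activity difference worth testing will receive about 16 × (pilot standard deviation / difference)² independent reactions per condition. Contamination will be assessed by blotting cell-derived components for both factors, since brightness alone cannot establish it.

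Because outcomes elsewhere have been mixed, we will first check with one construct whether activity persists and longer products appear under our conditions.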